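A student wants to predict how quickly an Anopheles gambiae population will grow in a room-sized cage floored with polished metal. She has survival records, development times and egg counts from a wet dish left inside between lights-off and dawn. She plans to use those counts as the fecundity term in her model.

**1. Why might her prediction be too low?**

In darkness, females often lay on reflective floors, probably mistaking them for water. Her dish counts omit those eggs.

**2. What should she change before fitting the model?**

She should collect again with the dish beside the resting shelter and a dim lamp aimed at it throughout the night.

**3. How can she tell whether that worked?**

Evidence for the lamp is limited, so she should scale up egg counts from previously cleaned floor patches and confirm that the dish holds most of the total.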